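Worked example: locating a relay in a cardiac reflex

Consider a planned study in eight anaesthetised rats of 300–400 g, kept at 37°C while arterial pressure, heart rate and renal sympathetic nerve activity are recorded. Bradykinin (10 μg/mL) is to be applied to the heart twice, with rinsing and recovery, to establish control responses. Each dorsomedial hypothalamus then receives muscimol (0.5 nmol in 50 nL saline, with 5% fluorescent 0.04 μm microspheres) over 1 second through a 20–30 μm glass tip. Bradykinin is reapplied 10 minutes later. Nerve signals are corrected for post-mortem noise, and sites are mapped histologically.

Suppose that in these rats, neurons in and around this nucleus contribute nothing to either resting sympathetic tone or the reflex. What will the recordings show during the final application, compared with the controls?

Bradykinin excites cardiac spinal afferents, which drive central sympathetic circuits and raise renal nerve activity and arterial pressure. Silencing neurons that contribute nothing should leave that chain intact, unless the stimulus weakens or the muscimol acts elsewhere.

Repeated bradykinin can desensitise the afferents. However, the peptide is rinsed away and rapidly degraded, and responses generally recover between spaced applications. Two matching control responses would make a large spontaneous loss on the third unlikely.

Muscimol spread deserves more attention. The injectate is 10 mM, and the drug diffuses beyond the microspheres, which mark only the deposit. The paraventricular nucleus, which can influence both tone and this reflex, lies roughly 1–1.5 mm rostrally. A 50 nL volume initially occupies a radius of roughly 0.2–0.4 mm, after which dilution, binding and uptake make the concentration fall steeply with distance. At ten minutes, inhibition should be concentrated in and around the target, tissue stipulated to be uninvolved. Some drug could reach farther, but substantial bilateral silencing of another relay is more of a concern with rostral placement, ventricular leakage or a longer wait. A progressive fall in resting nerve activity would be the warning sign.

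With correctly placed injections, the final application should therefore look much like the controls. Resting pressure, heart rate and renal nerve activity should be essentially unchanged, and bradykinin should again produce a similar rise in nerve activity and pressure, with any modest tachycardia preserved. Subtracting the same post-mortem noise from each recording does not alter that comparison.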